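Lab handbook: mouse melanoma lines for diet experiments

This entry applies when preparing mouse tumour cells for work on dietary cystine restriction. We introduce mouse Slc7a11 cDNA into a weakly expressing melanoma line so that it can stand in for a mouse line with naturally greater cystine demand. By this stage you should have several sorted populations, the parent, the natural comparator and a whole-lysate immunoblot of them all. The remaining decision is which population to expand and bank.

1. Retain populations with heavier bands than the comparator. Even modest amounts of added SLC7A11 tend to transport less than equal amounts of native protein, probably because other transporters already use the SLC3A2 it needs to reach the surface.
2. Assay all populations, the parent and the comparator together without stress, because oxidants and glutamate depletion shift uptake. Use 5 µM cystine with 0.04 µCi of [14C]cystine per well of a 12-well plate.
3. Stop while accumulation is linear, and include erastin wells, so that you know the counts reflect this transporter's rate.
4. Divide background-corrected counts per cell by the parental value to put every population on one scale.
5. Bank the population whose fold uptake matches the comparator, even if its band looks excessive. Choosing an equal band risks too little activity, and merely exceeding the parent does not show that all the protein works.
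6. Record uptake per unit of total protein against normalised band intensity. The shortfall is known from only a few lines with tagged constructs, so this checks whether it occurs in our mouse cells.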